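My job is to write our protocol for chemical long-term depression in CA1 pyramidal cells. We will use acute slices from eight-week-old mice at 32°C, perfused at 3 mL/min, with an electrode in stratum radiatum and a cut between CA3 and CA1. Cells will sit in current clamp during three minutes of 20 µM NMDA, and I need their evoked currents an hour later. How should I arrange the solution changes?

Bursts spreading from CA3 would be most people's first worry, but the cut deals with those.

I am less sure what will actually stop the stimulus. Closing a reservoir only stops new drug from arriving. Whatever has soaked into the tissue goes on acting, and if its effect makes further action easier, the response may outlast the intended pulse by a long way.

With NMDA, the reinforcing effect is depolarization, which takes the magnesium block off the receptor. Together with slow clearance, that probably explains why some cells in young adult slices stay depolarized permanently after even this small dose and a plain wash. I could discard them, but my estimate of depression might then apply only to resistant neurons.

So I will shut the receptors down directly. All solutions will contain 1.3 mM magnesium and 1 mM sodium ascorbate, which are reported to improve cell health. After baseline and NMDA, a third, primed line will deliver the antagonist APV at 100 µM for five minutes, followed by normal saline. I'll match the line delays so that there is no gap or early overlap. Controls will get APV alone. At an hour I expect currents to be roughly 30% smaller, with only slight decline in controls. If depression is missing, I'll look first for early APV arrival or carryover.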